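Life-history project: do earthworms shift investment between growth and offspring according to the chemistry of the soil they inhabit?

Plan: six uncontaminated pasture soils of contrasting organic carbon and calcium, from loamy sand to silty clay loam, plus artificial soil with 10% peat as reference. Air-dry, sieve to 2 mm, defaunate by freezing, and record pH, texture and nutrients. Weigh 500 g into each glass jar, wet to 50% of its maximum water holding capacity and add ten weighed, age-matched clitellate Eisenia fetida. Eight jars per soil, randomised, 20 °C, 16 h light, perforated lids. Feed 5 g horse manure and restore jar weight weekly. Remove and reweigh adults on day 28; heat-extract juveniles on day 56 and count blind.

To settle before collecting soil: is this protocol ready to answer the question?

We want soil chemistry to reach the worm and alter how it divides its resources, so let's trace that route. Eisenia fetida lives in compost and manure and does not normally inhabit mineral pasture soil. In these jars it can feed on the weekly manure while using the soil mostly as bedding. That suits toxicity testing, where a contaminant acts through the skin and gut, but our treatments are natural differences in carbon and calcium, both of which the manure also supplies. A flat result could mean that the worms bypassed the soil, while a difference could reflect a compost species tolerating unfamiliar ground. Simply withholding manure would probably starve them.

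Water is the next concern. Half of maximum holding capacity does not mean equal availability in loamy sand and silty clay loam, because fine pores hold water more tightly. Worm mass and cocoon production both respond to that suction, so we could mistake hydration for a chemical effect. Restoring jar weight each week would preserve the mismatch.

Other worries carry less weight. Drying and freezing disturb microbes and release some nutrients, but all soils receive the same treatment. Removing adults on day 28 cleanly limits the laying period. Juvenile counts combine laying with hatching success, which is acceptable if we describe them as recruited offspring. With six field soils, chemistry will still covary with texture, so our conclusions will be associations.

I am fairly confident that the protocol risks answering a different question, chiefly because of the species, and I would make two changes before collecting soil. First, we should use a soil-feeding pasture worm such as Aporrectodea caliginosa, with husbandry to suit it: roughly 15 °C, two or three worms per jar, minimal supplementary food, and longer laying and hatching periods. Second, we should wet every soil to the same matric potential, roughly minus 10 kilopascals, so that water is comparably available across textures.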